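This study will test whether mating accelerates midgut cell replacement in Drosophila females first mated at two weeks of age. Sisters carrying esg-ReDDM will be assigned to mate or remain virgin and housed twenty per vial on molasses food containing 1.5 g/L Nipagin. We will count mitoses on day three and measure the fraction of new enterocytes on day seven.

**Baseline.** Sharing a recipe does not ensure comparable conditions. Virgin vials can develop microbial slime, probably for lack of burrowing larvae, and the resulting renewal can erase or reverse a mating difference. More flies would not remove this bias.

We will therefore pilot virgins under the planned housing and examine the food daily. Any mucous film will trigger 3 g/L Nipagin in both arms, with matched solvent and transfers at least every second day. Because this dose has no controlled validation, we will verify clean food, normal survival and normal egg laying.

**Estimation.** Surfaces will be scored at every transfer. Slimy vials will be excluded and tallied by arm. We will report absolute values and mated/virgin ratios with confidence intervals, using vials as replicates.

**Interpretation.** Full replacement normally takes about four weeks. Extensive virgin replacement by day seven will prompt a repeat of both arms with and without slime suppression. Low values in both arms will prompt checks of mating success, timing and a responsive strain. A null conclusion requires a clean baseline and an interval excluding our prespecified meaningful change.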